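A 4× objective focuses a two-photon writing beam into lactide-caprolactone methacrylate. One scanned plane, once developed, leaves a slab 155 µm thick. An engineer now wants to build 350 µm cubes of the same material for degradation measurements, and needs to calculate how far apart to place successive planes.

Exposure fades above and below focus. Suppose a slab of thickness h is strongly cured only across a central depth c. Overlap requires spacing s < h, but surviving development requires roughly s ≤ c. This unproven model would explain why usable spacing can be around fivefold smaller than expected.

Measuring h does not reveal c, and heavier exposure can enlarge h without securing the joins. Therefore develop full-height blocks spaced at 10–100 µm, and select the largest s that reliably yields true shape and height. Cut writing time through faster scanning at that s.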